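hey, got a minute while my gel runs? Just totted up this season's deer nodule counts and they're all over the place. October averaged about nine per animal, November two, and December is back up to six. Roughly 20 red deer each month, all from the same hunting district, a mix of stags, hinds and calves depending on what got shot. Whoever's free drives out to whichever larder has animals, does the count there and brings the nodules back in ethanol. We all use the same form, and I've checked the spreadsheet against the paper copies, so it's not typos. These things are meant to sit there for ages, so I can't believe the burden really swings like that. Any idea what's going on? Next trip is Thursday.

My money's on who counted and where. You're right that nodules last too long for that swing, and a shared form doesn't mean a shared search. Someone palpating will find far more than someone glancing, and larders differ in lighting and skinning. Ask who searched hides and who searched carcasses, too. Onchocerca jakutensis nodules come away with the hide, while O. flexuosa tends to stay in the back fascia, so they could be counting different species.

Next is the mix of animals. Calves usually have few nodules, so a November full of calves would drag the mean down. Then there's chance, since with 20 deer, two carrying 50 each add five to the average.

While the gel runs, plot individual counts by month, then by person, larder and age class. If the lows follow a person or larder, suspect the method. If the dip vanishes among adults of the same sex, it's the mix. If the medians barely move, it's a few heavy infections. Later, open some of October's nodules to check they're worms, not warbles or abscesses.

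On Thursday, send two people, ideally your highest and lowest counters, to count the same animals independently before cutting anything out. Then agree on one routine, say ten minutes with a head torch, feeling over both the flesh side of the hide and the untrimmed carcass in a fixed order. Add regions searched and separate hide and carcass counts to the form, and record zeros explicitly. If the earlier searches prove uneven, keep those nodules for identification but leave the counts out of burden comparisons.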